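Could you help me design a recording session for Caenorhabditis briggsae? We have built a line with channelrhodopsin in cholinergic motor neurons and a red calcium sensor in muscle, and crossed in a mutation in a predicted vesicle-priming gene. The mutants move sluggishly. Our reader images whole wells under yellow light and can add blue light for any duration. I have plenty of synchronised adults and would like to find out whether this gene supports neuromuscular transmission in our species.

Stimulate for about two minutes and compare how well each strain sustains its response relative to its own peak. In C. elegans, severe priming defects can leave peak calcium normal, probably because muscle grows more excitable, while causing an earlier decline. Matching peaks would therefore not clear your gene. That pattern rests on few alleles, and you will need to check that it transfers to C. briggsae.

1. Prepare about 1,000 animals per well in at least three independent replicates. Include the parental line, animals raised without retinal and, if available, a known release mutant.
2. Pilot the timing in whole wells. Pooled wild-type C. elegans peak near 10% ΔF/F₀ within 20 seconds and decline over the next 100. Single animals run several times faster and make a poor guide.
3. Record a baseline, then apply blue light throughout the 120 seconds. Your yellow light closes slow-closing channelrhodopsins, so a starting pulse will not suffice.
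4. Subtract the baseline and the blue-light offset. Confirm that the no-retinal wells are flat.
5. Calculate N(t) = ΔF(t)/ΔF(peak) per well, and plot mutant minus parent. Fatigue gives negative values, starting at roughly 20–25 seconds if the timing carries over.
6. Average N(t) over 90–120 seconds as a first fatigue index. Move the window to where pilot controls separate best relative to their scatter, then fix it. The index is untested, so validate it on fresh controls before measuring your mutant's gap.
7. Report peak height and time to peak too. Weak or delayed responses can look sustained after scaling, and the index misses defects that affect only amplitude.

A reproducibly lower index would support impaired transmission even with an ordinary peak. It would not prove a priming defect, since loading and recycling defects also cause fatigue. Follow up with electrophysiology before naming the mechanism.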